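## Stalk antibody potency can depend on the overlay

In influenza focus reduction assays that count multicellular foci, at least one hemagglutinin (HA) stalk antibody depends mainly on the overlay for its potency. Washing it off after adsorption and leaving it out of the overlay raises its EC50 about 3- to 17-fold compared with keeping it present throughout. This happens with some A(H1N1)pdm09 and A(H3N2) viruses on MDCK-SIAT1 cells. With some A(H1N1)pdm09 viruses, adding it only in the overlay gives about the same EC50 as continuous exposure.

It is natural to treat preincubation as the step that matters and read the EC50 as neutralization of the inoculum. But washing such an antibody away makes it look weaker, and keeping it present gives an EC50 that does not separate blocking the first infection from blocking later spread.

## What overlay antibody does

The antibody can act after adsorption, most likely by stopping established infections from spreading into countable foci. One unproven possibility is that it binds new HA on infected cells and disrupts the formation of infectious progeny. Ordinary fusion blockade of released progeny, or of inoculum that has not yet fused, would give the same pattern.

## Setting up the focus assay

Keep antibody in the overlay for the whole incubation. This is more sensitive than washout, although whether it better predicts protection is unproven.

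For a workable recipe, preincubate virus with antibody for 1 h at room temperature, using enough virus for 30 to 60 foci per well. Adsorb the mixture to MDCK-SIAT1 cells in 24-well plates for 1 h at 37°C. Replace it with an overlay of 0.5% Avicel in EMEM containing antibody and incubate for 16 to 20 h at 37°C. Wash, fix, stain for nucleoprotein and count clusters of at least five infected cells.

Overlay-only dosing saves a step without improving potency. Its equivalence is unproven for other antibodies, viruses and cell lines, and for single-cell or single-cycle readouts, so keep preincubation by default.

## Before dropping preincubation

Run continuous and overlay-only dilution series side by side with your antibody and virus, in triplicate, with otherwise identical handling and an untreated control for each. Use about eight threefold dilutions, such as 30 to 0.014 μg/ml for an expected EC50 of 0.6 μg/ml.

If the EC50s agree within about twofold, you can drop preincubation for that pairing. Otherwise, keep it. Either way, leave antibody in the overlay and report its timing with the EC50.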